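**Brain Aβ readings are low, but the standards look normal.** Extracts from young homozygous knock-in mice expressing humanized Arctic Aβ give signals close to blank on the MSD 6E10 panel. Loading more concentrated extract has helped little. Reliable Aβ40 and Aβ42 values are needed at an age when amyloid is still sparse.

Try the 4G8 panel, even though the mutation is inside its epitope. Overlap alone does not predict sensitivity, and 4G8 is reported to do better in this material. Because that rests on one laboratory's account, confirm it by titrating a single extract pool on both panels, matching any guanidine in the standards. For each peptide, prefer the panel that remains quantifiable when most diluted and passes linearity and spike recovery checks. Better detection does not ensure accurate concentrations, so include Aβ42/Aβ40 and use matching synthetic calibrators when comparing genotypes.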